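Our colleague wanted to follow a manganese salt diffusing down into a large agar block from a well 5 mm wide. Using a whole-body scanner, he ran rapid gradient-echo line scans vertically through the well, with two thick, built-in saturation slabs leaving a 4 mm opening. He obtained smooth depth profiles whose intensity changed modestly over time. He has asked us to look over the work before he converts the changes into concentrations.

These profiles arise by adding together all unsuppressed signal at each depth. Because a slab's edge broadens in proportion to its thickness, gel well outside the opening can contribute and dilute the change beneath the well. Smooth curves cannot exclude this.

He should image a uniform block with phase encoding at unchanged timing, including a reference with the slabs off. For slab thickness T and gap G, the centres belong at ±(T + G)/2. Beginning at +4 mm, he should lower G, crossing into overlap only while the middle retains sufficient signal. Averaging about ten profiles across the line will give its half-maximum width, centre retention and the fraction of signal outside the intended 4 mm.

In head imaging, his opening produces about 7–9 mm on certain systems, and others require overlap to do as well. Those sizes are only a guide for agar.

Tightening standard slabs also darkens the line, so they may never fit his well. Thin, sharp custom bands with thick outer bands can approach 4 mm. He should repeat the experiment with a verified line before calculating concentrations.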